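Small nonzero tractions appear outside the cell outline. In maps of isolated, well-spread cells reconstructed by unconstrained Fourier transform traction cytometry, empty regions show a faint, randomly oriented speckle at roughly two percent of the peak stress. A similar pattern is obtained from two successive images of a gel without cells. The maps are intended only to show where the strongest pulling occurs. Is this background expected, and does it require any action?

Yes, this background is expected, and it needs no correction for your purpose. Unconstrained reconstruction does not force traction to zero outside the cell, so small bead-tracking errors appear as randomly oriented stresses. The matching pattern from a cell-free gel supports ordinary measurement noise, and at two percent of peak it will not change where the strongest pulling appears.

Keep the current settings, show the maps with a linear colour scale, and state the approximate noise level in the legend, citing the cell-free image pair.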